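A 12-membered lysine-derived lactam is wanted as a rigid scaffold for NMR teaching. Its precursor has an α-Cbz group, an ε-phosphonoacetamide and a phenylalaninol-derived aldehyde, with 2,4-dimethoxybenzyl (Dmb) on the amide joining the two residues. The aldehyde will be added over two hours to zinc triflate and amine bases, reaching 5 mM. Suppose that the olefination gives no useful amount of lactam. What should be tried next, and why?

Model answer. Oligomerization is the customary suspect, but slow addition and dilution already guard against it. More telling is the large substituent next to a reacting centre. Encouraging a chain to bend achieves little if the group responsible also blocks the approach of the other end.

Here the Dmb-bearing nitrogen is bonded to the aldehyde's α-carbon, where it probably hinders attack by the phosphonate anion. Further dilution would not relieve that, and an accessible scaffold might be abandoned as too strained.

The precursor should be rebuilt with Dmb on the lysine ε-nitrogen and the central amide left as NH. Reductively aminate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), NaBH₃CN and acetic acid in methanol, overnight at 40 °C. Only then attach the phosphonoacetyl group. Couple phenylalaninol, oxidize, and repeat the same closure, expecting a yield of around 80%.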